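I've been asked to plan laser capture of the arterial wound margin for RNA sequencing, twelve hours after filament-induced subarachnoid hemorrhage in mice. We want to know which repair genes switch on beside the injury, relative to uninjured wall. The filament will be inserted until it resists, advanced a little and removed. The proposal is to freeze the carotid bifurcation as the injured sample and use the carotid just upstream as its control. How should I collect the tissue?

Before I label anything as injured, I have to find the breach. The filament can puncture the proximal intracranial carotid, which is exactly where our proposed control comes from. It can also leave through the proximal anterior cerebral artery. Resistance doesn't identify the site, and although the rate of proximal injury in live mice is unknown, it does happen. In such an animal, our injured and control labels could be reversed.

So I'll freeze the full intracranial carotid, starting at the carotid canal and including a middle cerebral stump and the proximal anterior cerebral artery. I'll cut serial cryosections from the proximal end, stain guide sections to look for a complete break in the wall, and save the neighboring sections for capture. If there is no break, I'll examine the stump in the skull base.

This covers the known sites, but I don't know how often it will give me an intact margin, so I'll check the first few specimens before we commit to sequencing. I'll capture wound samples only beside a visible breach, and take control wall from a stretch I've confirmed is intact, well away from it.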